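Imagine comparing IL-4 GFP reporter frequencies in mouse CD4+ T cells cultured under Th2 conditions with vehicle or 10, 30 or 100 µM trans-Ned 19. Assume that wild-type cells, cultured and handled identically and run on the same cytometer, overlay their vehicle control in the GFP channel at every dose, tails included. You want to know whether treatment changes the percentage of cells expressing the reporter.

Question 1. What is the usual approach, and where can it fail?

One vehicle gate serves every sample. However, trans-Ned 19 can add GFP-channel signal in these cells without UV excitation, and negatives pushed across that gate count as positive.

Question 2. Does that happen here?

No. Treated wild-type cells overlay their vehicle control at all three doses, so the negative population stays put.

Question 3. How should you gate?

Had those cells shifted, setting each dose's cutoff on equally treated wild-type cells would have been worth trying. Here, apply the vehicle gate throughout and compare the frequencies.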